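Anyone testing antibiotics would assume that a drug which leaves bacteria alive doesn't work. But implant an infected piece of catheter under a mouse's skin, and tissue plugs the tube, probably keeping the drug out. Split the tube lengthwise beforehand, and the same drug can succeed.

Embryologists meet something similar. Stain a whole mouse embryo for a scarce RNA, and the jaw can look blank while the limbs light up. Slices reveal facial expression, possibly because probes no longer have dense tissue to cross. Both negatives change once the material is opened.

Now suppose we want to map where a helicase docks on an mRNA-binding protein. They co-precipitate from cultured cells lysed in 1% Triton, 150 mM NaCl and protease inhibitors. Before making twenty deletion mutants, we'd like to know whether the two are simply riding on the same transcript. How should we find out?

You'll suggest cutting the RNA. Notice, though, that we'd be sending a reagent into a crowded structure, and whatever it can't reach will look unaffected. RNase is our drug or probe, the connecting RNA is its target, and the surrounding proteins are our plug or dense jaw. We could spend months hunting a docking site that doesn't exist.

Some of these particles do withstand 100 µg/mL RNase A at 150 mM NaCl, apparently through tight packing. We don't know how many. We can't slice them, but high salt can make them digestible. Unlike a blade, salt can also pull partners off, so it needs its own controls.

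Set up pairs of lysate tubes at 150, 450 and 600 mM. Give one of each pair that dose of RNase and the other buffer, then incubate, precipitate and measure helicase per unit of bait. Find the highest salt at which the undigested sample keeps the helicase, and order your mutants only if that is 450 or 600 mM and the digested sample keeps it too.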